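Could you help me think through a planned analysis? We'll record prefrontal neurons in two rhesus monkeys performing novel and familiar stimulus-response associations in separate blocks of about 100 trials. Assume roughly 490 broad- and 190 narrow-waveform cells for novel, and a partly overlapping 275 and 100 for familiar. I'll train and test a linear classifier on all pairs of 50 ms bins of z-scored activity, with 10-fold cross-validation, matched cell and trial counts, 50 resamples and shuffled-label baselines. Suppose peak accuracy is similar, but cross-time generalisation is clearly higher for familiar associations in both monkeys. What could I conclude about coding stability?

Cross-time generalisation measures whether the population pattern separating conditions at one moment still separates them at another. It depends on both the persistence of that pattern and its strength. If stability were identical but the novel signal weaker, perhaps because early learning trials dilute it, generalisation would fall, but same-time accuracy should fall too. Similar peaks argue against this, provided they are below ceiling. Comparing off-diagonal with diagonal accuracy over the period when both tasks are decodable also distinguishes a changing code from one that simply ends sooner.

The partly different neurons could matter if the familiar sample happened to contain more cells with sustained selectivity. However, hundreds of cells contribute, counts are matched, and the broad-to-narrow proportions are nearly identical, at about 72% and 73% broad. Chance sampling would have to produce a clear difference in the same direction in both animals, and nothing described suggests a systematic selection bias. This is an unlikely explanation, and the shared cells offer a convenient confirmation.

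With equally stable codes, the two matrices should therefore show similar spread around the diagonal, which is contrary to the supposed result.

The supported conclusion is that familiar associations are represented by a more temporally stable prefrontal population code within the trial, while novel associations are about equally decodable at peak but use a more time-varying code. This applies to the variable used as the classifier's label, and does not by itself establish persistent firing in individual neurons or stability across days.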